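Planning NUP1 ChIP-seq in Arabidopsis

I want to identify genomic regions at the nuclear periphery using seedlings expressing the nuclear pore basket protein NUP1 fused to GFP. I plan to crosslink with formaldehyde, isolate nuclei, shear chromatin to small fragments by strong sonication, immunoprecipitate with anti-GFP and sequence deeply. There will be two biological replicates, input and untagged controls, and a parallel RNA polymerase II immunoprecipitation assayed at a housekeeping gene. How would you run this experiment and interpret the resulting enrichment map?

The outcome depends on how NUP1 is connected to DNA. Polymerase II sits directly on its template, so formaldehyde readily produces a compact complex that survives shearing. NUP1 belongs to a very large assembly in the nuclear envelope, and most peripheral chromatin is merely near it. Because formaldehyde bridges only a few ångströms, recovery depends on sparse chains of crosslinks through intervening proteins and chromatin.

Strong sonication breaks up such assemblies. Each surviving attachment then carries only a few hundred base pairs, while envelope material that remains intact may be discarded during clearing. Since indirect association accounts for most of the desired signal, this loss is likely to dominate. Anti-GFP could recover NUP1 efficiently with almost no specific DNA, and deeper sequencing would not restore it.

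The controls could also give false reassurance. Polymerase II should enrich at the housekeeping gene even when NUP1 contacts have been destroyed. Input and untagged samples define background but cannot reveal lost contacts.

As written, the experiment will most likely give a nearly flat map with a few weak peaks, which would not show that chromatin is absent from the periphery. A better procedure is to fix thoroughly, permeabilise nuclei gently, digest with a frequent cutter such as DpnII, and sonicate only briefly to release the complexes. Before deep sequencing, a pilot should compare this with strong sonication, following NUP1-GFP through pellet, supernatant and immunoprecipitate and assessing DNA by shallow sequencing. Pericentromeric regions are sensible positive controls because Arabidopsis chromocentres usually lie peripherally. The gentler preparation should be analysed in windows of tens of kilobases, with reproducible broad enrichment over the controls read as proximity to NUP1 averaged across cells.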